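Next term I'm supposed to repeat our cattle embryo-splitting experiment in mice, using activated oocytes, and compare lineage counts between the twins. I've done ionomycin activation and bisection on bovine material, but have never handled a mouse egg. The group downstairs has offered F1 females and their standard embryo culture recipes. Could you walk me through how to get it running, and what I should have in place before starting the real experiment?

I'd activate with strontium and separate blastomeres at the 2-cell stage, which is easier in mice than bisection. Buy a single-step human IVF medium such as SAGE 1-Step, because split parthenotes can fail in homemade KSOM, even with amino acids, while intact ones thrive. Arrange animal approval and have your neighbors teach you oocyte collection.

Give females 5 IU PMSG, then 5 IU hCG 48 hours later. Collect after 14 to 16 hours and remove cumulus with hyaluronidase. Activate for four to six hours in calcium-free CZB containing 10 mM strontium chloride and 5 µg/ml cytochalasin B to keep them diploid. Wash well and culture at 37°C, cooler than for cattle.

Next morning, remove zonas briefly in acid Tyrode's, pipette the blastomeres apart and culture separately in the IVF medium for three days. Stain for CDX2, SOX2 and SOX17.

Before starting properly, aim for roughly 80% blastocysts from intact parthenotes and reliable recovery of both twins through staining. The KSOM problem may not affect every lab, so pilot two media with about 25 split pairs each, and size the experiment from the fraction giving two blastocysts. If your cattle were bisected as blastocysts, match that stage for a direct comparison.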